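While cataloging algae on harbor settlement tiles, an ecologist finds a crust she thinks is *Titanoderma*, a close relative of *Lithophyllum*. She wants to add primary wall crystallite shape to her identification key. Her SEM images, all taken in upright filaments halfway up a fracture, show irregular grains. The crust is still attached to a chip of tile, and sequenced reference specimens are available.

**1. Upright filaments halfway up a crust are perithallus. Why does that matter?**

In *Lithophyllum*, this tissue, and usually the epithallus, can look granular while the hypothallus holds regular rhomboids. Her key could record the wrong shape if this relative behaves similarly.

**2. What should she photograph next?**

She should target the hypothallus touching the tile or, if that is damaged, prostrate cells overgrowing a buried conceptacle. Between adjacent filaments, she should inspect the outermost wall layer face-on for thin rhomboids about 0.3–0.4 µm across, disregarding radial rods and the lumen lining. Each score needs several cells and a tissue label. Lacking hypothallus, she should try epithallial and meristem side walls, where irregular grains alone leave the shape undetermined.

**3. Can she assume the approach transfers?**

No, it rests on slight evidence even in *Lithophyllum*, and labs have had mixed success. Before scoring her crust, she must check the same tissue in her sequenced references. Published schemes use epithallial and meristem walls, and hypothallial rhomboids are not established as exclusive to Lithophylloideae.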